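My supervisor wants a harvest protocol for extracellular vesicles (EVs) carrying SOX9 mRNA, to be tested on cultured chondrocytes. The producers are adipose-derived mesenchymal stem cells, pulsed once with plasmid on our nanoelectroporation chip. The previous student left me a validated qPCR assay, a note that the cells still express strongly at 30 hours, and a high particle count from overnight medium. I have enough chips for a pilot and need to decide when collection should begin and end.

Most people would first let the cells recover overnight, change the medium, and collect once packaging had supposedly caught up. If I did that, I could pour away my best material. After this kind of poration, EV mRNA can peak together with cellular mRNA at roughly 8 hours and then drop fast. Particle output peaks later, around 12 hours, and rises even without plasmid. Neither observation I was left tells me when loaded vesicles emerge.

What I need most is cargo and particle data from the earliest hours. I will set up replicate plasmid-pulsed, buffer-pulsed and untreated cultures, then take off and replace all the medium every 4 hours from the pulse through hour 32.

I will isolate small EVs by size exclusion, since that is where I expect most of the intact message. For each interval I will count total particles, N, and measure total SOX9 copies, M, using DNase-treated RNA and a synthetic mRNA standard curve. The control cultures will reveal any endogenous SOX9. If the early signal looks surprisingly high, wells without reverse transcriptase will tell me whether it is plasmid.

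Next I will plot M/N by interval and work out yield, ΣM, and pooled loading, ΣM/ΣN, for each possible endpoint. Collection should end where yield flattens while particles continue to pile up. I am pencilling in hours 0–16, with an 8–12 hour finish to test if the chondrocytes need more message per particle. Before signing off, I will confirm full-length transcript in the pool and increased SOX9 protein in recipients.

Those hours come from limited evidence, and my cargo and pulse settings may shift them. The decline may reflect recovery from poration, which suppresses mTORC1 and activates autophagy, but that link is unproven. Blotting matched lysates for phospho-S6 and LC3-II would show whether the timing fits.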